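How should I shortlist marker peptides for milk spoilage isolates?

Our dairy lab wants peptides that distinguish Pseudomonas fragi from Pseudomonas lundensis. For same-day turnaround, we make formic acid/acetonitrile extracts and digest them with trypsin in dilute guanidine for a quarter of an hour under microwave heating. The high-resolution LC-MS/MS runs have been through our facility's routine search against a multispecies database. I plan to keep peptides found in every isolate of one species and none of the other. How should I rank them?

Best answer: Data like yours arise when trypsin is stopped well before it has finished. After a few minutes in hot guanidine, long peptides with several uncut sites can make up most of the sample. The instrument fragments them, but a routine search allowing two missed cleavages never tries their sequences. Your tables may therefore lack over half the identifiable peptides, and a region that seems absent from one species may be present within a longer piece. Rebuild the tables before ranking anything.

1. Export all fragmented precursors, matched or not, and plot their neutral masses, M = z × (m/z − 1.0073). A large share above 3,000 Da points to partial digestion. Plotting only the matches would hide it.

2. Search again with five missed cleavages, which is the change that matters most. Lift the mass ceiling to about 6,000 Da and extend length and charge ranges to cover what you observed. Peptide counts typically double or triple.

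3. On representative runs from both species, compare limits of two through five at 1% false discovery rate, with everything else fixed. Continue upward if the count is still growing. Apply the lowest limit near the plateau to all isolates. The expected gain has a narrow evidence base, so this is also your check on it.

4. Verify that the recovered peptides carry the additional uncut sites and score far above decoys. Examine several isotope envelopes, since large ions are more easily assigned the wrong charge.

5. Now group overlapping peptides by protein region, and check against the database that each candidate sequence is specific to one species. Rank candidates by consistency of detection, then by spectrum quality and intensity.

6. If the gain was large, work on the digest before fixing an assay, because partial products can vary between preparations. Recheck your markers after any change, as the long ones may disappear.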